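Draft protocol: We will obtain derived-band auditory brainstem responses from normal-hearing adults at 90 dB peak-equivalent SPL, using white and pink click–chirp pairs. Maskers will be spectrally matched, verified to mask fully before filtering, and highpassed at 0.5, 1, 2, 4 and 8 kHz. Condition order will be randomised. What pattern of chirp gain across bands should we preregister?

Comments: Incomplete masking would blur the bands, but you are verifying it.

The comparison alters the relative timing of inputs whose territories overlap. Pure synchronisation predicts no losses, yet a region fed by two inputs can give less when they stop coinciding. At this intensity the cochlear base receives both high and low frequencies, and the chirp probably desynchronises its responses to them. Predicting gains everywhere would tempt you to discard real negative values as errors.

Chirps shrink basal contributions, and pink spectra increase the shrinkage without lifting percentage apical gain. Register the following, with provisional sizes.

1. Predict about 40% gain below 0.5 kHz for both spectra.
2. Predict higher-band losses near 5% for white, and losses growing to about a third for pink.
3. Predict less broadband benefit with pink, even for wave V.
4. Calculate 100 × (chirp − click)/click for each aligned band, keep negative values, and bootstrap over participants.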